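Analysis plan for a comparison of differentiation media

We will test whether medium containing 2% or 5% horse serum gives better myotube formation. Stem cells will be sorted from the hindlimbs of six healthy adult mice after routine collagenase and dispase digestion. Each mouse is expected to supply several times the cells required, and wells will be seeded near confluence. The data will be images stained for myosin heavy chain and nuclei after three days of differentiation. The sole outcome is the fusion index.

We considered whether isolation should include SB202190 and SP600125. Dissociating live mouse muscle activates p38 and JNK in its stem cells, and these inhibitors are warranted when a study depends on yield, survival, expansion or engraftment. Here, cells are in surplus and will be plated densely for fusion alone. Under those conditions the fusion index is similar with or without the drugs, so routine isolation is adequate.

The work will follow these steps.

1. We will process each mouse separately, using the same enzyme lots, digestion time and sorting gates.
2. We will seed equal numbers of live cells into six coated wells per mouse and randomly assign three wells to each medium.
3. After confirming that attachment is dense and even, we will switch all wells to their assigned medium together. Wells will be excluded only for contamination or detachment, with the reason recorded.
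4. After three days, we will fix and stain the cultures and photograph five preset positions in each well at constant settings.
5. A scorer unaware of the medium will count all nuclei and those inside myosin-positive cells with at least two nuclei. The fusion index is the second count divided by the first, multiplied by 100.
6. We will pool field counts within each well and average the wells to obtain one value per mouse for each medium. Total nuclei per field will be inspected as a check on density.
7. We will subtract the 5% value from the 2% value for each mouse and report the mean difference, its 95% confidence interval and a two-sided paired t test. The mouse is the unit of replication, and all six pairs will be plotted.

Both media will thus be tested on the same preparations at the same starting density. The study will use the standard isolation without inhibitors.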